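A hasty reader might decide that mycophenolic acid barely stresses Bacillus subtilis, since a stress reporter shows little within the hour that suffices for the energy-depleting compound CCCP. Yet the response builds over several hours, probably because mycophenolic acid works indirectly, by draining guanine nucleotides.

Similarly, Toxoplasma parasites with faulty mitochondrial DNA repair can look dead after a week in the drug atovaquone. Survivors grow too slowly to clear visible patches in their host cells until about day twelve. In both cases, a timetable made for something quick turns delay into apparent failure.

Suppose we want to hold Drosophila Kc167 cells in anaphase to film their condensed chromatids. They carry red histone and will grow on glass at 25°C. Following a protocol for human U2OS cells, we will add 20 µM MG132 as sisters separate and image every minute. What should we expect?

Here too a schedule has changed systems, and a slower response could pass for none.

| Case | Schedule comes from | Needs time to |
|---|---|---|
| Bacillus | CCCP | Mount a response |
| Toxoplasma | Fast growers | Clear patches |
| Kc167 | Human cells | Block cyclin B destruction |

Suspect that these cells will exit normally and be wrongly called insensitive. Unlike the microbes, they cannot simply be watched longer, because exit removes the state you wanted to hold.

In Drosophila S2 cells, MG132 added at onset is about 30–60 minutes too late, probably through slow uptake. Kc167 needs its own pilot. Mark many metaphase cells, add 20 µM at once, and image every five minutes for at least an hour. Plot each outcome against the time from dosing to onset. Look for an interval between normal exits and cells stuck in metaphase, and keep cells that separate within it. Dose at onset only if that interval lies near zero.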